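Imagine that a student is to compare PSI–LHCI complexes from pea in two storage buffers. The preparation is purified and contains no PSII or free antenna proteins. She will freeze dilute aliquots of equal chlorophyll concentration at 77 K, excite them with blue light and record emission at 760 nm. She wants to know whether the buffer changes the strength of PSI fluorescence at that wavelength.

Question 1. When would it be unsafe to attribute a 760 nm signal wholly to PSI?

It would be unsafe in material containing both photosystems, such as a leaf. There, PSII emits some light directly into the channel, and this can be mistaken for excitation passed to PSI. In State 1 leaves, detecting beyond the Fv/Fm minimum near 750 nm raises apparent spillover, so such work needs a scan and an allowance for PSII.

Question 2. Does that concern apply to these aliquots?

It does not, because they contain no PSII to emit light or to hand on excitation. Whatever causes the upturn in leaves, the fluorescence here belongs to the PSI complexes. Subtracting an assumed PSII share would discard real signal.

Question 3. How should she make the comparison?

She should hold sample geometry, freezing and instrument settings constant, subtract the matching buffer blank, and average independently frozen aliquots. She should then compare the two means, reading the 760 nm signal as PSI emission just as she intended.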